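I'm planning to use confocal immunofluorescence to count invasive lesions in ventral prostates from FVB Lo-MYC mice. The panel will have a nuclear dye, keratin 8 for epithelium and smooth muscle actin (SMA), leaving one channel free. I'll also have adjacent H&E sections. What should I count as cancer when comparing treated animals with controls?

Require epithelium extending into stroma, and give the spare channel to keratin 5. Whatever the microscope, cribriform intraepithelial lesions in these mice often lack nearly all SMA but retain some basal cells, so counting dark rims risks overestimating cancer. Call buds entering stroma through SMA gaps apparent microinvasion, even with basal cells. Call infiltrating glands unequivocal carcinoma only when basal cells are absent, confirmed on a deeper section. Whether complete gaps with remaining basal cells already represent invasion is an open question. Compare your groups on each count separately.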